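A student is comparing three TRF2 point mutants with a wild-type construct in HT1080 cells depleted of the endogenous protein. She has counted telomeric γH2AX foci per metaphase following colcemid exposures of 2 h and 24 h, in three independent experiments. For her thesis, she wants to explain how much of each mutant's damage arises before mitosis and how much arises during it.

Consider a simplified cell that enters mitosis with B damaged telomeres, waits through a lag T, and then gains foci at rate r. After an arrest of length t, its count is:

M(t) = B + r × max(0, t − T)

With the normal T of roughly four hours, M(2) = B, which justifies treating M(24) − M(2) as mitotic damage. However, T depends on TRF2 itself. If a substitution brings T below two hours, M(2) includes mitotic foci. A larger B and a shorter T can therefore produce identical early counts.

To distinguish them, she must count foci in untreated interphase nuclei for all three alleles, verifying that depletion raises them and wild-type rescue lowers them. Nuclear counts cannot be substituted for B, because detection differs. Instead, she calculates mean mutant minus mean wild-type counts within each assay and replicate.

An interphase excess suggests that B rose. A 2 h excess without one indicates that T shortened, so subtraction captures only later accumulation. An excess confined to 24 h leaves subtraction reasonable. Fixed samples give only indirect evidence about T, which shorter arrests and G2 scoring can check.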